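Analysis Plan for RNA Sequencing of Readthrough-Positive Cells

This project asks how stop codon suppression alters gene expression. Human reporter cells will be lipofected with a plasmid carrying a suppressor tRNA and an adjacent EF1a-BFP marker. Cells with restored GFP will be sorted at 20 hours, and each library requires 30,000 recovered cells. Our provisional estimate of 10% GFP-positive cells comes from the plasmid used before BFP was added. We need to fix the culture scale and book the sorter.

The fraction of cells showing Pol III activity depends on what else is transcribed from the plasmid. A strong Pol II cassette such as EF1a-BFP can reduce it severalfold while the marker-positive fraction and the brightness of the remaining GFP-positive cells look normal. Carrying over the 10% estimate could therefore leave every library short of cells.

1. We will put BFP on a separate plasmid by default and inspect the tRNA backbone for other Pol II cassettes, including resistance genes. If one plasmid proves essential, we will test a weaker marker promoter. We will not rely on inversion, because tandem and convergent arrangements are both affected.

2. Pending pilot data, we will budget for 1% positive cells. This tenfold reduction is only a planning margin. Cells to harvest equal the desired events divided by the product of positive fraction and recovery. Assuming 50% recovery, each library needs 30,000 / (0.01 × 0.5), or six million cells, rather than 600,000.

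3. We will pilot the tRNA-only plasmid, the combined plasmid and the two-plasmid mixture at equal copy numbers, balancing DNA mass with promoterless filler. A BFP-only sample will define background readthrough. A combined plasmid with inactive EF1a will distinguish promoter activity from plasmid size.

4. We will sample at 12 and 20 hours, since the deficit can widen over time. The GFP-positive percentage of all live cells will be reported separately from GFP brightness.

5. We will recalculate the harvest from the chosen design's 20-hour percentage, then divide by the sorter's working event rate to obtain the booking time.

Support for this precaution is limited to readthrough in one cell line, with closely spaced promoters, over the first 20 hours, and the mechanism is unproven. We will therefore scale up the mixture only after checking its positive fraction against the tRNA-only plasmid.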